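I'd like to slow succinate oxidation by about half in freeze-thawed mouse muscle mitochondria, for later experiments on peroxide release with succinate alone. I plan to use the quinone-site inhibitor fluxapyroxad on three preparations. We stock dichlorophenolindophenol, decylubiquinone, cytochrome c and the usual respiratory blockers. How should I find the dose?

As you choose an assay, ask whether any ingredient would seek the same site as your compound. A site holds one occupant at a time, so a rival makes a given dose achieve less. Something similar may explain why a second drug can slow export of the first through the transporter OCT1: it possibly builds up inside the cell and occupies the exit route.

Your rival would be the decylubiquinone in the usual dye assay. It weakens fluxapyroxad's effect, so a dose chosen in its presence could overshoot in your peroxide experiments.

Calibrate with succinate:cytochrome c reductase, adding no quinone. Bring all three preparations to similar uninhibited succinate dehydrogenase activity, and keep that loading afterwards. In buffer containing cyanide and rotenone, preincubate with 10 mM succinate, then inhibitor, and follow reduction of 40 µM cytochrome c at 550 nm. Finally, titrate with 20 mM glycerol-3-phosphate, which reaches complex III through the same native quinone. Check that your chosen dose leaves this route essentially untouched.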